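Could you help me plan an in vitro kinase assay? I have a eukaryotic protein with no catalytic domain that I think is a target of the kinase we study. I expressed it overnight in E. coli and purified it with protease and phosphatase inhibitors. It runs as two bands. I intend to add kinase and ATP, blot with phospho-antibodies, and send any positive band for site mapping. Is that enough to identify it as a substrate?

Your protein spent the night among bacterial kinases, and the inhibitors may have preserved whatever they added. It could already carry phosphoserine, phosphothreonine and phosphotyrosine, so a positive band alone would not identify a substrate. Evidence on how often this occurs is thin, so test your own material.

1. Reserve one batch for everything. Blot it untreated and obtain mass spectra, searching all three residues. Examine both bands, since the faster one may also be modified. If there is no signal, ordinary controls will do.

2. Run the complete reaction beside controls lacking kinase, ATP or substrate, and one with inactive kinase. Preferably use gamma-labelled radioactive ATP, which reveals only fresh phosphate.

3. With antibodies, divide each unsaturated signal by substrate amount and subtract the no-kinase value. Require a repeatable gain dependent on ATP and active kinase.

4. If you try lambda phosphatase first, blot again, because signal can persist. Remove or inhibit it before the assay.

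5. Map treated and untreated protein together. Claim only new or increased sites, and confirm that mutating them lowers incorporation.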